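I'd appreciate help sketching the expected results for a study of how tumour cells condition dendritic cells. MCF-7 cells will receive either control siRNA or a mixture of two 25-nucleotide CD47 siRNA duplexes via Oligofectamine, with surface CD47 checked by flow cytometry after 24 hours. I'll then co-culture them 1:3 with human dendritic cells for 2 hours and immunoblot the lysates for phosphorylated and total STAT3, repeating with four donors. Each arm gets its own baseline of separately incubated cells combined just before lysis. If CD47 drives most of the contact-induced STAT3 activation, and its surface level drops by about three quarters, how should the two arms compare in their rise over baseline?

Your baselines already account for whatever transfection does to STAT3 in the MCF-7 cells alone, so a misleading side effect would have to change the response to co-culture itself.

The duplexes are the first candidate, since they can silence unintended transcripts, and 25-mers can provoke some interferon signalling. A control of matching length and chemistry covers much of the latter. To mimic CD47 loss, an off-target effect would have to remove much of another contact signal within 24 hours. That is possible but unlikely, and testing each duplex separately would check it.

Oligofectamine could also carry residual RNA into the dendritic cells and trigger cytokines that activate STAT3, which your separate baseline would miss. However, both arms receive the lipid, washing removes most free complexes, and two hours leaves limited time for uptake, cytokine production and signalling. I'd expect a small, shared contribution.

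Harvesting could alter surface proteins if you use prolonged trypsinisation, but it would have to strip most functional CD47 to erase the difference. Brief, identical detachment should not, and running your flow check on the suspension you actually add will confirm that.

I would therefore sketch a clear rise in phospho-STAT3 over total STAT3 with control siRNA, and a much smaller rise with CD47 siRNA. If CD47 accounts for 70 to 100% of the response and signalling scales with its surface level, a three-quarters knockdown leaves roughly a quarter to a half of the control rise. For illustration, a control going from 1 to 3 would correspond to a knockdown going from 1 to about 1.5 to 2. The reduction would be smaller if CD47 is normally in excess of what SIRPα needs. Expect the same direction across donors, with a residual rise from the remaining CD47 and other contact signals.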